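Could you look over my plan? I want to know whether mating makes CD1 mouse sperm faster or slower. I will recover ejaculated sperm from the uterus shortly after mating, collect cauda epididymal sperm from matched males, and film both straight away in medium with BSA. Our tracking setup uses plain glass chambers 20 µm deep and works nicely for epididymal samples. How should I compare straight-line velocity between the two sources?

Change the surface first. Despite BSA, most fresh ejaculated sperm stick to glass by their heads, perhaps through a coat of gland secretions, while few epididymal sperm do. Counting tethered cells would make the ejaculated group look slow. Coat slides and coverslips with 0.5% (w/v) agarose in purified water and dry overnight. To see how much this helps, split a fresh uterine sample between plain and coated chambers, count attached heads among about 200 motile cells each, and confirm equally vigorous beating. Once few stick, compare both sources on coated glass at 20 µm, reporting attached fractions too.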